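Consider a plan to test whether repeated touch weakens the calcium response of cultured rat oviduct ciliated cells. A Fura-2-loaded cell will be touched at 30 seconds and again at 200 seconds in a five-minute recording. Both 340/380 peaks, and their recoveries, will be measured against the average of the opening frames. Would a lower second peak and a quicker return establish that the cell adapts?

This design alone would not establish adaptation. In these cells the two fluorescence signals can fall at different rates, so the ratio can drift without any touch. Against a fixed reference, downward drift lowers later peaks and hastens apparent recovery, which is exactly the pattern sought.

Add a five-minute untouched recording under the same illumination, and examine both channels and the ratio with and without background subtraction. If drift is negligible after subtraction, the constant baseline is adequate. If it persists, repeat with far fewer exposures to see whether light contributes.

The first correction to try is D(t) = a·exp(−bt), fitted to the whole-field ratio before the first touch. Exclude the interval between touches and the closing frames, where calcium may still be raised. Require the same window to predict the rest of the untouched recording, since a poor extrapolation can add error. Then calculate R(t)·D(0)/D(t), confirm that nonresponding cells stay level, and vary b within its uncertainty. Report a weakened second response only if it survives these checks.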